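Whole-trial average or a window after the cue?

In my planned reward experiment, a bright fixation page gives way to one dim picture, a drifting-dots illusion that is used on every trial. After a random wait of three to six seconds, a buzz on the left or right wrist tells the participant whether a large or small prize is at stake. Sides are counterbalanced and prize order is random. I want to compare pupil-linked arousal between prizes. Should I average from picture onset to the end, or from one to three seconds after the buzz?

Take the window after the buzz. The first second of a picture needs its own score when different kinds of image appear in different conditions. After a brighter screen, for instance, static illusions briefly constrict the pupil while photographs and movies keep it dilating, and a late average misses most of that contrast.

Your trials all open with the same picture, and participants cannot predict the prize or the moment they will learn it. Any dip at picture onset is therefore common to both conditions and carries no information about reward. Averaging from picture onset would just dilute your effect with several seconds recorded before the conditions differ, and the dilution would vary with the wait.

Clean out blinks, line the trials up on the buzz, and subtract the mean diameter during the half second before it. Calculate each person's average for large and small prizes, then make a paired comparison. Use your window of one to three seconds after the buzz as the primary score.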